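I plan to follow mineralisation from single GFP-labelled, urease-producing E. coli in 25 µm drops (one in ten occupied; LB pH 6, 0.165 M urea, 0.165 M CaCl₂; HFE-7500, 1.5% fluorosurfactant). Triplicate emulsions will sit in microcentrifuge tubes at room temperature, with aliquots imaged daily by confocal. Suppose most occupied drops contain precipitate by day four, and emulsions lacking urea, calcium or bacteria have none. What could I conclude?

You could conclude that the bacteria drive calcium-dependent precipitation in the emulsion, almost certainly through ureolysis. You could not yet conclude that each precipitate was produced by the cells in its own drop.

The controls support the first claim well. Hydrolysing urea raises the pH and supplies carbonate, and removing the cells, substrate or calcium prevents precipitation. Calcium carbonate is the expected product, although identifying the mineral would take something like Raman spectroscopy. At your loading, roughly 95% of occupied drops start with one cell, which may then divide.

The difficulty is that the drops are not chemically sealed. Calcium and cells stay inside, but ammonia and carbon dioxide can cross fluorinated oil, and four days is ample for exchange between drops packed micrometres apart. Every drop already holds abundant calcium, so one receiving both gases could mineralise without any urease activity of its own. Your controls sit in separate tubes and cannot reveal this.

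Fortunately, nine in ten drops in the complete emulsion are empty, so score those in the same daily images. If they stay clear while occupied drops mineralise, precipitation is local to the cells. If they also mineralise, the drops are sharing products, and crystal timing and size cannot be read as the output of one founder. Adding labelled drops containing urease-negative cells would test whether bacteria merely nucleate mineral from their neighbours' products.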